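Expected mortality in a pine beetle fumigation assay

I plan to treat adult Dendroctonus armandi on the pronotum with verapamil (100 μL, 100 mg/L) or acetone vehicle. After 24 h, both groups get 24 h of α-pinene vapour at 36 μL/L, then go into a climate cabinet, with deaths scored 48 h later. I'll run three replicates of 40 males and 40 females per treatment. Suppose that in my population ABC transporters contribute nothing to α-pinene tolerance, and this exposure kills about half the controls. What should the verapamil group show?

Picture the beetle at dosing. It weighs roughly 10 mg, so 100 μL is around ten times its own volume, and it gets a brief acetone drench. Most runs off, and the rest evaporates within minutes, chilling it and disturbing its cuticular waxes. Check that you didn't intend a smaller volume, but the controls get the same drench, so that stress is already included in their 50% mortality.

Over the next 24 hours, some verapamil crosses the cuticle. As a calcium channel blocker, it could weaken the heart and muscles, killing the beetle regardless of any transporter. The nominal 10 μg would be a heavy dose, but a beetle that retains roughly a microlitre carries only about 0.1 μg, or 10 mg/kg, on its surface. It absorbs part of that gradually while metabolising and excreting it. To raise final mortality from 50% to 60%, the drug would have to independently kill a fifth of the beetles. That seems unlikely for such a weak insecticide at 0.01%, provided they aren't left sitting in the runoff.

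On the second day, α-pinene enters through the spiracles and cuticle, and the beetle relies on defences such as P450 oxidation. Verapamil can inhibit some P450s, but a small, day-old dose would have to suppress the relevant enzymes substantially against a continuous supply of vapour, which is also unlikely. Any remaining ABC blockade costs the beetle no tolerance, on your assumption. During the final 48 hours it recovers or dies from much the same injury as a control, having had the same waits and transfers.

You should therefore expect about half of the verapamil group to die, roughly 20 of each 40 or 60 of 120 per sex, with no real difference from the acetone group. Verapamil and acetone groups held without pinene for the same 96 hours would confirm that the dose is sublethal.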